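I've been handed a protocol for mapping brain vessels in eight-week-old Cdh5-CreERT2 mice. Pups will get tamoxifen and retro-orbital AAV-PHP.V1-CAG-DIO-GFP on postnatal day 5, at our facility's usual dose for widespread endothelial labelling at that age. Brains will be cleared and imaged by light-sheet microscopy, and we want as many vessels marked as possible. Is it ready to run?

The obvious worry is stray labelling of neurons, but expression depends on Cre, which this line directs to endothelium.

What makes me pause is a stock delivery dose going into pups that must grow up. A standard number misleads when it moves to a task with different needs. With KRAS(G12D) in this capsid, rare transduction events suffice to start arteriovenous malformations, so even 1×10⁹ genome copies gives nearly sixty, and sparse lesions with adult survival call for about 3×10⁷.

My cargo is GFP, though. There is no lesion-driving gene, and I'm using a broad-labelling dose for broad labelling at its intended age. Nothing has been transferred to a new class of problem, and cutting the dose would only leave vessels unmarked. I'll run the protocol as written, with the usual dose and tamoxifen on day 5.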